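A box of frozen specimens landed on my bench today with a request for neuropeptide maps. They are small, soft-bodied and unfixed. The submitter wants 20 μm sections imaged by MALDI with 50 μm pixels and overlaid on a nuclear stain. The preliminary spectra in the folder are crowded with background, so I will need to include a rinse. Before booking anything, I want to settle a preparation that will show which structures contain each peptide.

An ion image arises as the laser samples matrix-coated tissue spot by spot, so it records wherever the tissue ended up after preparation. My rinse will fill its pores with liquid. When that evaporates, curved liquid surfaces pull on the unfixed framework, at around 0.4 MPa for isopropanol in pores of 100 nm radius. Whether I choose nitrogen or a desiccator, the resulting tears could show even in 50 μm pixels.

I need to remove the liquid without that surface forming, which means supercritical drying. I will follow a brief, cold ammonium acetate rinse with 30 s of isopropanol and, above all, get the section submerged in the dryer's isopropanol before it dries. Liquid CO₂ then displaces the alcohol. Four minutes above 31 °C and 1200 psi, followed by a slow, warm release, should leave it ready for matrix with its peptides in place.

I have only qualitative planarian evidence to lean on. Adjacent sections dried conventionally will let me judge cracks, signal strength and leakage beyond the outline.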